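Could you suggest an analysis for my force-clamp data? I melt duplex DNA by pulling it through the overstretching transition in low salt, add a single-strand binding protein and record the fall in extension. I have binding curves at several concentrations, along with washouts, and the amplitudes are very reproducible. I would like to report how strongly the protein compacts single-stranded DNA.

Reporting that amplitude as compaction could overstate the effect severalfold, even by an order of magnitude. Melting usually leaves the complement attached but slack. A protein that links the strands divides the tension between them, so the tether reproducibly shortens even if neither is compacted.

Start by fitting bare single-stranded DNA in your buffer to x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). In 50 mM sodium, expect contour length L = 0.565 nm/nt, persistence length p = 0.72 nm and stretch modulus S = 800 pN, with kT = 4.11 pN·nm. Complete coupling predicts a shortening of x(F) − x(F/2), about 0.05 nm/nt at 80 pN. Agreement makes coupling the leading explanation, though the evidence is indirect. A smaller drop may be partial coupling.

Next, attach both beads to one strand, digest the other with an exonuclease and repeat under identical conditions. Use binding and washout rates to check that occupancy remains high. If most of the drop vanishes, it needed the second strand. Report compaction from the true single strand, measured at several forces.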